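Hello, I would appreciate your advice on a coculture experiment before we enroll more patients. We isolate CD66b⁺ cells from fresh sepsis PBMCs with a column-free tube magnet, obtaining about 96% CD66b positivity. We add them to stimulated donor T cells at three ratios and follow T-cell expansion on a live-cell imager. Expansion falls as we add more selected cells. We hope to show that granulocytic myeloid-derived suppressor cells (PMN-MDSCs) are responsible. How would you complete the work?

Your priority is to separate the cells by CD14 and CD66b intensity before assigning the effect. CD66b selection from septic PBMCs can recover a dim CD14⁺CD15⁻ monocytic population beside the bright granulocytic one. Both would be inside your 96%, and either could inhibit T cells. Adding more product raises the dose of both, so your titration cannot distinguish them.

1. **Establish the composition for each patient.** Stain the starting PBMCs and the selected cells with a viability dye and antibodies to CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Evidence across selection systems is thin, so this is how you will learn what your magnet recovers.

2. **Count the two populations.** Examine CD66b versus CD14 among live singlets without trimming away monocytes on scatter. Use fluorescence-minus-one controls for the positive boundaries and the actual clusters for dim versus bright. Do not rely on CD15 alone, as the subsets can overlap in sepsis. Low HLA-DR on the CD14⁺ cells supports a monocytic MDSC phenotype, and microscopy can help rule out attached neutrophils.

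3. **Test them separately.** Sort CD66b-high CD14⁻ cells and, if numbers permit, CD66b-low CD14⁺ cells. Run each beside the similarly handled mixture at your three ratios, with stimulated and unstimulated T cells alone as controls. Without a sorter, remove CD14⁺ cells before CD66b selection and confirm the resulting composition.

4. **Match the claim to the outcome.** If purified granulocytic cells suppress, the PMN-MDSC name is justified. If activity disappears on purification, check their viability and test the monocytic cells directly before crediting those.

For the experiments already completed, write that CD66b⁺ cells enriched from PBMCs reduced T-cell expansion, and that the preparations may have included both granulocytic and monocytic cells.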